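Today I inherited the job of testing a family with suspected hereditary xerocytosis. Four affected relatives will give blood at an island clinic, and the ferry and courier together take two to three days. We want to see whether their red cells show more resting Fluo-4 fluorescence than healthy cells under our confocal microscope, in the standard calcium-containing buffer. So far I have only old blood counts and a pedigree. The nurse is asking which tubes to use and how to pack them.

My answer to the nurse is the biggest decision in this experiment. I want citrate-phosphate-dextrose-adenine (CPDA) tubes kept at 4°C.

My instinct was ambient heparin, to leave calcium available and the pumps working. But pumps need ATP, and cells kept warm for that long eat through their glucose and grow leaky. I could end up diagnosing the ferry ride. Warm EDTA has the same weakness. Cooling slows the decline, while CPDA feeds the cells and limits vesicle shedding, with little effect on their fresh calcium signal.

I cannot assume this holds for the family. The evidence is scant, comes from healthy blood and is not consistent between labs. Here is my order of work.

1. I will ask one or two affected relatives to visit for a pilot alongside healthy donors. I will read their CPDA blood fresh and at 24, 48 and 72 hours, keeping it chilled and shaking it now and then. Each stored value gets divided by its owner's fresh value, and drift must be minor beside the difference I am seeking. The diagnosis is unconfirmed, and a cold-sensitive condition such as cryohydrocytosis would need its own validation.
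2. If that passes, the nurse will fill CPDA tubes to the mark, including one from an unrelated healthy person. I will explain that coagulation citrate tubes will not do.
3. She will refrigerate them without delay and pack them so they stay cold without touching the ice packs. Chilled EDTA tubes can come along for indices and smears.
4. On receipt, I will work out percent hemolysis: 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. A normal-looking result means little if the fragile cells have burst.
5. I will wash and load in buffer with glucose and calcium. Since reintroducing calcium can briefly overload cells, a time course will set my fixed imaging time on the plateau.

If the pilot fails, everyone will need to be measured fresh.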